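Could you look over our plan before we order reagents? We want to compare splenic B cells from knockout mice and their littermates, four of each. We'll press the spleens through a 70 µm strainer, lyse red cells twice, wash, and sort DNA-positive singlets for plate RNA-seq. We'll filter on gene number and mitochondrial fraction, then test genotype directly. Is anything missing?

I'd question the step from "one detected object" to "one cell". When a detector can't separate close neighbours, their combined contents get a single label. Microscopists meet this when one fluorescent spot hides several silica nanoparticles, so that even a tidy image gives too low a count.

Your gate detects nuclei, and spleen is full of red cells that have none. Any that survive and share a B cell's droplet could contribute globin RNA, while the B cell satisfies both filters. Unequal carryover would then look like a genotype effect, with more globin and fewer other genes detected.

With mouse blood, globin can appear in roughly two-fifths of passing wells even after two lyses and three washes, probably by this route. I can't promise that spleen behaves alike, so sequence a trial plate that includes no-cell wells. Plot each well's mean log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt. If distinct peaks stand above the blanks, cut between them and make tier a covariate in the full experiment. Retain convincing B cells with enough non-globin reads, and tabulate the tiers by mouse, plate and genotype before interpreting any difference.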